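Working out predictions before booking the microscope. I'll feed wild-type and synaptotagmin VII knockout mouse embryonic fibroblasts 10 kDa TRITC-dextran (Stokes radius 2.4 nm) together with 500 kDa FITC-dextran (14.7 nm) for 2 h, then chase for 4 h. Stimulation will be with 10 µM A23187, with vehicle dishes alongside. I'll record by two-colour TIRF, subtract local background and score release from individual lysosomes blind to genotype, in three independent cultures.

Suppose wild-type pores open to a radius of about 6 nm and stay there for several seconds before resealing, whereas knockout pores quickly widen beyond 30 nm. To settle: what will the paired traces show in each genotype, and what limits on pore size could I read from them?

Size sieving predicts that wild-type lysosomes lose TRITC while retaining FITC, which brightens as the lumen neutralises. Knockout lysosomes should lose both almost together, perhaps after a brief FITC flash.

Could the dyes themselves decide which probe leaves? That would take strong sticking or a large change in size. Both are sparse, subnanometre labels on hydrophilic polymers differing sixfold in radius, and both genotypes get the same pair, so dye chemistry would hardly retain FITC in wild type alone.

The size reading holds. Wild-type pore radius lies between roughly 2.4 and 14.7 nm, and knockout radius exceeds roughly 14.7 nm, with no upper limit readable from these probes.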